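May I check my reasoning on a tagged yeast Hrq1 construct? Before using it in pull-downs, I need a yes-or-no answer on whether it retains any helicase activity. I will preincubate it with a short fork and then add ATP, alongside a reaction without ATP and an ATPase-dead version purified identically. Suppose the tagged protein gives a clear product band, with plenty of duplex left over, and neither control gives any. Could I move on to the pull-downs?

Your decision rests on whether product appears, and the amount does not enter into it. With the pattern you describe, you could move on.

Leftover duplex deserves attention when someone wants to interpret the yield. In multiple-turnover assays on short forks, Hrq1 unwinds about half as much when it meets DNA first as when it is preincubated with ATP. Anyone about to call a preparation weak should therefore try both orders. For you, a stronger band would give the same answer as a clear one, so the extra reactions would settle nothing.

Keep the usual setup. Incubate equal amounts of the tagged and ATPase-dead proteins with fork in magnesium-containing buffer, start with ATP, and give the no-ATP tube buffer instead. Stop all the reactions at the same time and run them on a native gel beside intact and boiled fork. The no-ATP lane tests whether strand separation needs nucleotide, and the dead protein tests for a contaminating helicase.

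If only the complete reaction with your tagged construct shows product, record it as active and begin the pull-downs.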